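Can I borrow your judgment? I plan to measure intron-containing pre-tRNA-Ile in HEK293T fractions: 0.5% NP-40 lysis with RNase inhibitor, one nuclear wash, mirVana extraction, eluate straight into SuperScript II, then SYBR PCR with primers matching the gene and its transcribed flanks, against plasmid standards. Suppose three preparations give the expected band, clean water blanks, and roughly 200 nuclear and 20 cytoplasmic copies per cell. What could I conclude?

Let's start with what SYBR sees, which is any double-stranded product these primers can make. The gene has the same sequence as the unspliced precursor, and we have no DNase step or no-RT control, so neither the band nor the water blanks exclude genomic DNA. What would we get with no precursor at all? HEK293T cells are roughly triploid, giving about three copies of one locus, or roughly fifteen if the whole intron-containing isoleucine family amplified. That assumes complete DNA recovery, whereas the acid phenol step in mirVana removes most of it. We would expect a few copies per cell at most, far short of 200. Mature tRNA is also a poor template, provided the primers depend on the flanks for annealing.

Next we should ask what we would see if the precursor were entirely nuclear in the living cell. It is a small RNA, and 0.5% NP-40 can let soluble nuclear contents escape as well as break some nuclei. We need only 20 of 220 copies, about 9%, to leak to explain the whole cytoplasmic signal. That is quite plausible, though leakage would only make us understate the nuclear share.

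Finally, plasmid standards calibrate the PCR but miss extraction losses and incomplete reverse transcription of a folded RNA. Our counts could therefore be low by severalfold. Those losses should be broadly similar in both fractions, and they would have to differ about tenfold to erase the enrichment.

We can conclude that the precursor is present and predominantly nuclear, at about ten to one, or roughly 90% of recovered copies. We should report 200 and 20 as plasmid-equivalent copies per cell. A no-RT well would document the small DNA contribution, but should not change that reading. The cytoplasmic 20 do not establish export, and to claim it we would need their share to exceed that of a small nuclear RNA such as U6 in the same fractions.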